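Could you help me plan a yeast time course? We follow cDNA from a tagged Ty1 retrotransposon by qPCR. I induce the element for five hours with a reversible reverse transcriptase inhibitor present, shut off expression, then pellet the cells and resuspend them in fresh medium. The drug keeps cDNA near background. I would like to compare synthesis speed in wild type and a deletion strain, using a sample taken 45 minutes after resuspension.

The cDNA made after an inhibitor is removed reflects how many complexes remain competent and when they resume, as well as how fast they copy. Your mutant could look slow merely because it recovers later, and at 45 minutes both strains might still be at baseline. Lentiviral vectors can remain suppressed for hours after high-dose nevirapine is removed. That is a narrow precedent from another system, so check yours directly.

1. For each strain, prepare untreated, pulsed and continuously inhibited cultures. Spin and resuspend them alike. The last group measures leakage.
2. Quantify early and late products at resuspension, every hour and much later, allowing for dilution by growth. The final sample helps separate postponed synthesis from lost synthesis.
3. Use one untreated reference for scaling, then compare each recovery slope with that strain's initial untreated rise.
4. Repeat with less inhibitor, a shorter hold and additional washes. Rescue by washing suggests retained drug.

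Count from resuspension only if both strains resume promptly. Otherwise, compare their accumulation curves without the inhibitor.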